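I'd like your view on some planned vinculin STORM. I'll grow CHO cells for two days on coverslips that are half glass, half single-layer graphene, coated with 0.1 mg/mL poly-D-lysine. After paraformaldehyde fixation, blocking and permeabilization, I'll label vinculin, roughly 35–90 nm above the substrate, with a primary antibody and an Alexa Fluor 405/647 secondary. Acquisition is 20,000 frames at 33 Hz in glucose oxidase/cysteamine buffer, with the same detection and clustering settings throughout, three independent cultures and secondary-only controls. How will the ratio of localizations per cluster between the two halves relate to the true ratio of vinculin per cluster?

Localizations per cluster depend on the amount of vinculin, the labelling efficiency and the number of detected blinks per label. The last two cancel in a ratio provided that they are the same on both surfaces.

The main threat is energy transfer to graphene, which quenches nearby dyes. Transfer is half-efficient at roughly 18–20 nm and falls with the fourth power of distance. That gives rough brightness losses of 7–10% at 35 nm, 2% at 50 nm and well under 1% at 90 nm. The antibodies will place some dyes lower and others higher, but a serious bias would require a large share to lie within about 25 nm. Alexa Fluor 647 blinks are normally well above the detection threshold, so slight dimming loses few events. Graphene's absorption of about 2.3% per pass is similarly minor, and both halves share the same staining and buffer.

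The localization ratio should therefore approximately equal the true ratio of vinculin per cluster, with at most a small undercount on graphene, probably a few percent. Repeated blinking prevents reading the counts as absolute molecule numbers, but a substantial difference between halves can reasonably be read as a difference in vinculin.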